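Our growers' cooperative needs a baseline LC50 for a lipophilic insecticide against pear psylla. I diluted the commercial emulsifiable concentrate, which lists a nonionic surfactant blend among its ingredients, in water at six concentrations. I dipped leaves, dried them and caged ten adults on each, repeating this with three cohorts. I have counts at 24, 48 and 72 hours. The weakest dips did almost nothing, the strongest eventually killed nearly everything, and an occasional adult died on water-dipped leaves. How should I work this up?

A quick fit to the raw first-day counts would credit background deaths to the product and could miss insects that die later. Your controls and later readings let you handle both with the standard analysis.

Weak contact activity can be misleading when a pure lipophilic compound is applied without surfactant, and that is when adding 0.01% Tween-80 is worthwhile. Your concentrate already supplies surfactant, and its performance as sold is what you want to measure. Use the data you have.

1. Tabulate the numbers exposed and dead by cohort, concentration and time. Keep intoxicated but living adults in a separate column if you recorded them.
2. Express each dip as milligrams of active ingredient per litre, using the strength on the label.
3. Check that control mortality is below 10% at each time you will report. Repeat any cohort that fails.
4. Calculate corrected mortality as (T − C)/(1 − C), with T the proportion dead on treated leaves and C the proportion dead in that cohort's controls at the same time.
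5. Fit a probit or logistic curve against log concentration. If your software accounts for control mortality itself, give it the raw counts so that you do not correct twice.
6. Fit each reading separately, because the same insects were counted repeatedly. Use your protocol's endpoint as the main result, or 48 hours if none was set, and show the others alongside it.
7. Inspect the fit and the agreement among cohorts, widening the intervals if the counts vary more than the model allows.
8. Report the LC50, its 95% confidence interval and the slope, together with the product, diluent and exposure time.

Survival at the weakest dips is simply the bottom of the curve. Keep the same product and procedure in future seasons so that the values remain comparable.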